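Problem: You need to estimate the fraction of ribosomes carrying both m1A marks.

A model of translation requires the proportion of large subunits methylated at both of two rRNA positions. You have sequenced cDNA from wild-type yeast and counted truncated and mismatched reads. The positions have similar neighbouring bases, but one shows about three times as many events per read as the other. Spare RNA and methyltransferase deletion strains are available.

A methylated molecule looks unmodified whenever reverse transcriptase passes m1A and inserts the correct T. The frequency of this varies by site, even with similar neighbours, so a threefold signal gap can occur at equal occupancy. Using raw signals could greatly undercount doubly marked ribosomes. Step 4 matters most.

1. Calculate s = a + (1 − a)m at each site. Here a is the fraction of reads covering the 3′ neighbour that end there, and m is the mismatch fraction among reads covering the site.

2. Confirm that each signal disappears in the corresponding knockout, and correct for the remaining background. Other modifications, such as N6,N6-dimethyladenosine, can imitate m1A.

3. Record each occupancy as between s and 100%, assuming equal recovery of stopped and read-through cDNAs. Leave the sites unranked. Extra depth cannot reveal silent bypass, and a linear curve from matching oligonucleotides may have the wrong slope for rRNA.

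4. Measure occupancy on an aliquot of the sequenced RNA by nucleoside LC-MS with an isotope-labelled internal standard. Digestion pools the sites, so separate them using isolated fragments or the single knockouts. Moles of m1A per mole of RNA equal (m1A/A) times the number of adenosines in the molecule digested. Allow roughly 10% error, and check that the sites sum to the wild-type total.

5. Divide s by occupancy to obtain each detection probability. Reuse it only for that site and protocol, treating comparisons across samples as semi-quantitative.

6. Give the model the measured occupancies, p and q. The doubly marked fraction lies between max(0, p + q − 1) and min(p, q). It equals pq if the marks occur independently.

Evidence for unequal detection is limited, and RNA structure is only a suspected cause. Step 5 shows whether your own sites differ with your enzyme.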